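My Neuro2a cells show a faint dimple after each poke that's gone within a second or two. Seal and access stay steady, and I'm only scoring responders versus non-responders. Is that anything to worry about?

No, that's nothing to worry about. A faint dimple that recovers in a second or two is just the cell relaxing after indentation, and steady seal and access suggest you aren't damaging it.

Leave about 10 seconds between pokes so the cell and its channels can recover. Use the same response criterion and maximum depth throughout, and only call a cell a non-responder if it completes the series, so that cells lost early don't count as negatives. You'd only need to back off if the dent starts to persist, a bleb forms or the holding current fails to return to baseline.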